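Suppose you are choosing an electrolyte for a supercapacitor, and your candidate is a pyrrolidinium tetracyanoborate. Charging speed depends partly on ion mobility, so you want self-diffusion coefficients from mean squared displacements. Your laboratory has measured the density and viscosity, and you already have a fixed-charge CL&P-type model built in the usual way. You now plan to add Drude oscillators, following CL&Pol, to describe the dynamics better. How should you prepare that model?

The decision to get right is where the anion's charges come from. Habit says CHELPG, which fits the potential outside the ion. With tetracyanoborate, those charges can look harmless until you switch on polarization. Then the anions gather together, and both ions can move about four to seven times too slowly. One possible explanation is that the outside potential says little about buried atoms, and induced dipoles magnify the resulting field errors.

So we divide up the electron density directly, using atomic dipole moment corrected Hirshfeld charges, or ADCH.

First, optimize the anion and pass its wavefunction to a program such as Multiwfn. It calculates q_A = Z_A − ∫w_A ρ dr, where Z_A is the nuclear charge, ρ is the electron density, and w_A is atom A's share of the superposed free-atom densities. It then represents each atomic dipole by nearby corrections summing to zero. You want the corrected charges.

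Second, average equivalent atoms and require q_B + 4q_C + 4q_N = −1. Do not scale them.

Third, write them into the topology and only then attach Drudes. Each core plus its Drude must equal the ADCH value.

Fourth, scale Lennard-Jones well depths between cations and anions only, and inspect the output. Weaken the like-ion attractions too, and you should expect an underdense liquid diffusing ten to twenty times too quickly.

Finally, test it. Look for growing close contacts in the anion–anion radial distribution function relative to your fixed-charge model. Compare density with experiment, and compare diffusion with measurements or check its ranking against a related liquid of known viscosity. If the liquid is clustered and sluggish, change only the anion charges. If it is expanded and fast, examine the scaling.

This guidance comes only from phosphonium salts at 298 K. For our pyrrolidinium, put both charge sets through those tests.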